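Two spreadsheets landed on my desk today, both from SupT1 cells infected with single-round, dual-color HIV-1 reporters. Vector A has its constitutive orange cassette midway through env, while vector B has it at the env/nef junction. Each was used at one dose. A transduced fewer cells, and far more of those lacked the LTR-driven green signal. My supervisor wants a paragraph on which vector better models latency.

A has two reasons to look falsely impressive. Its cassette separates the tat/rev coding exons, which can cause silence through Tat and Rev shortage. Its lighter infection also favors latency.

I will provisionally recommend B, whose cassette follows both second exons, despite the lost Nef. First I need dilution series of both, comparing green-positive fractions among orange cells wherever total orange percentages match.

Since the placement penalty may not be universal, I will also request tat/rev RT-qPCR on cells transfected with each vector or its parent.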